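CDN1163 slows the decay of caffeine-evoked Ca²⁺ signals in HL-1 cells

When you screen SERCA2a activators by caffeine-evoked Ca²⁺ release, CDN1163 is a natural positive control. The peak is usually read as stored Ca²⁺ and the decay as extrusion by the Na⁺/Ca²⁺ exchanger (NCX), so you might expect a higher peak with unchanged decay. Instead, CDN1163 changes both. In HL-1 cells incubated for 2 h with compound and FLIPR Calcium 6 dye, then given 10 mM caffeine at 37 °C, the peak rises with dose. The half-decay time also lengthens gradually with dose, from a few seconds to nearly a minute.

Not every SERCA activator does this. One series of cyclopropanol-bearing 1,4-benzothiazepines and their open-chain analogues, most of which also stabilize RyR2, raises the peak too, but half-decay stays at a few seconds at concentrations up to 50 µM. Don't assume either pattern for other activators.

CDN1163 may slow extrusion through NCX, but that isn't established, and the long tail could instead come from SERCA refilling stores that keep emptying through caffeine-opened RyR2. Slow decay alone therefore doesn't demonstrate NCX inhibition, an off-target action or a distorted peak.

Scoring amplitude against vehicle works for building dose-response curves. Record 10 s of baseline, sample every 2 s, and normalize peak minus baseline to the 0.1% DMSO control. CDN1163 works as a positive control for a higher peak. Measure half-decay alongside amplitude across doses, which separates compounds that mainly raise the peak from those that also prolong the signal.

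An NADH-coupled ATPase assay on cardiac microsomes works for confirming hits, although potency can differ more than tenfold from that in cells. Send slow-decay candidates to that assay too, rather than rejecting them on decay alone.

The slowing is known under the HL-1 conditions above. Whether it extends to primary or iPSC-derived cardiomyocytes, other dyes or incubation times, pacing or caffeine washout isn't established, so don't assume that it's absent there.

To check your setup, run vehicle and three or four CDN1163 doses, for example 1–50 µM, on one plate and record for 3 min after caffeine. If decay lengthens and you need a reference that changes only amplitude, first try a lower dose that still raises the peak.

Unless its half-decay stays near that of vehicle at your chosen dose, don't treat CDN1163 as a clean 100% standard. Use it to show that the plate responds, and score your candidates against vehicle.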